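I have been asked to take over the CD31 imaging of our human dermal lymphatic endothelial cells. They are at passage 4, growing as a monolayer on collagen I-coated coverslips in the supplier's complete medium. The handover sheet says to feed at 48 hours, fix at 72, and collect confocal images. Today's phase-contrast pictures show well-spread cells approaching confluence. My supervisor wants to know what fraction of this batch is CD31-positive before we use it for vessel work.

The main thing is to set my positive threshold against a proper negative staining control, because the fraction I report depends on it. I will reserve one coverslip for an isotype-matched antibody and image it with identical settings.

Lymphatic cells and collagen did make me wonder about the medium. When these cells are embedded in serum-free gels with only the five blood endothelial factors, they tend to make cords that seem to fall apart. That is when I would include forskolin, IBMX, SB239063 and tubacin from the start. But mine are a flat sheet on coated glass in their normal growth medium, and they are not being asked to form lumens. The drugs have no job to do here.

So I will follow the sheet, feeding on day two and fixing on day three. I will stain CD31 with a nuclear counterstain, image fields picked in advance, and divide the number of positive cells by the total number of nuclei. My report will note that CD31 marks both blood and lymphatic endothelium.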